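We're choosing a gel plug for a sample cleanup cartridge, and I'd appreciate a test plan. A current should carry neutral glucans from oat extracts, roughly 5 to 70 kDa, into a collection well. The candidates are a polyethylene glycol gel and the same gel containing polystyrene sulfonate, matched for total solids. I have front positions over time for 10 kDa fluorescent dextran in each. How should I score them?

Score them across your glucan range, since matching solids does not match pores. Even in 2% gelatin, large dextrans can move about half as fast as small ones, whereas including polyacrylate can let them outrun the small ones. One marker can then misjudge a gel's advantage about threefold. Those figures are tentative, experience elsewhere is mixed, and you must find out whether your polymers behave similarly.

Prepare at least three channels per candidate in your extraction buffer, and run 3, 10 and 70 kDa neutral dextrans in both materials. Measure resistance R, then convert current I and length L to field with E = IR/L. Using equal on and off periods, compute μ = (v_on − v_off)/E.

Next calculate S = μ_70/μ_3 for each plug. The charged-to-plain ratios obey ratio_70 = ratio_3 × S_charged/S_plain, so one score is justified only when the S values agree within error. Otherwise, list scores by size.

Should the largest dextran lead, test it for residual charge, but keep the result unless you find a fault.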